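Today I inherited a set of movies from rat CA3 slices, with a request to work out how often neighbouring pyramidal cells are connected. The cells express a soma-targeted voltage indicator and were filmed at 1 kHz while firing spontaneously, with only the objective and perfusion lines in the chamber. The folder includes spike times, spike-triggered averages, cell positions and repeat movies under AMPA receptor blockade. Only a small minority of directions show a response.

A low count would make me suspect masking if patch pipettes had approached these cells, because spilled ATP and GTP may suppress transmission. No pipette entered this chamber, so I need no comparison of internal solutions and can count as usual. I will keep cells with at least ten spikes, drop noisy or cross-talking directions entirely, and accept fast-rising, slowly decaying responses that start within about 2 ms and disappear under blockade. I will report connections divided by usable directions, with an interval clustered by animal, noting that imaging misses weak connections.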